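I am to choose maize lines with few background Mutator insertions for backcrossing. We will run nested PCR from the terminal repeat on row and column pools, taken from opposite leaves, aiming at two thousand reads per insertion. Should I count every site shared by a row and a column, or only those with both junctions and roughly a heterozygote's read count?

The stricter rule assumes that different sequences survive processing about equally well. When losses depend on sequence, the same members vanish each time, however much data I collect. Bacterial assemblies from short unpaired reads do this to transfer RNA genes: those in long repeats drop out at any depth.

The mechanism differs here, but poorly recovered junctions would be my missing genes. I would undercount insertions and choose supposedly clean lines that still carry mutations.

In this assay, counts differ by hundreds of times between insertions, and about a quarter of sites show just one end, probably because repeat variants and flanks affect amplification and alignment. Fortunately, an insertion's yield is reproducible between pools.

So I'll take the first route. I will merge both ends at one coordinate, normalize pool totals, and count any site above background in one row and one column, since opposite leaves should exclude somatic events. Sites in several rows and columns will go for genotyping to establish their carriers.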